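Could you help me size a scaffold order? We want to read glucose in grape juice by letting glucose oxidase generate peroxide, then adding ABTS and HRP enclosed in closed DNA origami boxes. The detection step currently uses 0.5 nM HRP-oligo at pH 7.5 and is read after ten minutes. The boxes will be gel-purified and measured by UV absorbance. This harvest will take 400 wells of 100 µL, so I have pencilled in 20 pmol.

Hold the full order until you have compared a small batch of boxes with free conjugate. Your figure assumes that they are equally active, and that could be its largest error.

Well-loaded closed cages can give roughly nine to ten times the free enzyme's turnover with ABTS at pH 7.5. Open tubes at pH 5, even with four capture strands, can give about a fifth of the free rate per origami with o-phenylenediamine, and less with TMB. Results vary between labs, and whether shape, loading or chemistry is responsible is untested. Your boxes resemble the favourable case, but that guarantees nothing.

1. Prepare independent loadings, with several capture strands per box. Absorbance will count a box whether or not it caught an enzyme.

2. Take boxes without capture strands through the same loading and gel. If they produce appreciable colour, improve the purification, since stray HRP can dominate the signal.

3. Set up 0.5 nM conjugate with empty boxes that cannot bind it. Match pH, salts, solvent, ABTS and peroxide across wells.

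4. Run loaded boxes at 0.05, 0.15, 0.5, 2.5, 5, 10 and 20 nM. Record initial slopes and subtract blanks.

5. Where slope is proportional to concentration, calculate r = (box slope / box concentration) / (reference slope / 0.5 nM). Average across loadings. Occupancy is already included, so do not correct for it again.

6. Use boxes at 0.5 nM / r, and confirm that the ten-minute colour is readable across your glucose standards.

7. Calculate pmol as nM × 100 µL × 400 / 1000. A hypothetical r of 5 calls for 4 pmol, whereas 0.2 calls for 100 pmol.

8. Add material for pilots and repeats, then divide by your fractional gel recovery. Order that much scaffold.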